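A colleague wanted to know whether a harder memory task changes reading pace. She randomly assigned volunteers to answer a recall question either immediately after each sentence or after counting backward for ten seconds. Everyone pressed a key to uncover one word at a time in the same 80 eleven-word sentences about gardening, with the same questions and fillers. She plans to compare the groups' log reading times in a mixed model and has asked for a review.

Fit the group comparison as she proposes, because the design supports it.

A comparison like this goes wrong when recall is made harder by adding words. In a moving-window display, longer sentences can make even the unchanged words about a quarter faster, so length becomes entangled with the manipulation. Here both groups read the same eleven-word sentences, and the extra difficulty comes from a task performed afterward. Length cannot explain a group difference, and she needs no new baseline or length correction.

She can proceed in the ordinary way.

1. Apply the same exclusion rules to both groups, and take the natural logarithm of each reading time.
2. Code immediate recall as −0.5 and delayed recall as +0.5. Standardize trial number so that the group coefficient describes the middle of the session.
3. For the region of interest, fit log(RT) ~ group * trial + (1 | participant) + (1 | item). Add random slopes that the data support, such as trial by participant and group by item. Do not residualize within participants first, since that would remove the difference between groups.
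4. Convert the group coefficient b to a percentage with 100 × (exp(b) − 1), and convert its confidence limits in the same way. A positive value means slower reading when recall is delayed.
5. Fit a logistic mixed model to recall accuracy with the same predictors. This checks whether counting backward made the task harder and helps interpret changes over the session. Faster reading with improving recall suggests learning, whereas faster reading with worsening recall suggests disengagement.

Assignment was random, and the trial count, fillers and questions were shared. She can therefore report the estimate as the effect of the counting task on reading pace.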